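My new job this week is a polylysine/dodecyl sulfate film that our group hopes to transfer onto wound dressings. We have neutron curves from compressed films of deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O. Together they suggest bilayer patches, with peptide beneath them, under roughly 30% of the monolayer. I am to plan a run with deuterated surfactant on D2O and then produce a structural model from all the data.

What can I safely carry over to the new sample? Probably the monolayer, but not necessarily the patches. Their coverage may depend on isotopic composition, enough for a value like ours to become undetectable, however well two curves agree. I do not know the size or direction of any effect in our films, so I must test for it.

First, I will simulate every contrast from zero to well above 30%. For the new run I will start with the monolayer and its bound peptide, deleting both the bilayer and the peptide below it.

Second, I need to know what each curve sees. A layer's scattering length density is Σφᵢρᵢ, summing volume fraction times scattering length density over its components, with proton exchange included. Deuterated bilayer lies very close to D2O, so the new curve will sense patches mostly through their peptide. Deleting only the bilayer would hardly change my simulation.

Third, I will share chain, headgroup and bound-peptide parameters, requiring equal moles of chains and headgroups.

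Fourth comes the decisive step. I will share the extended layers' thicknesses but fit their volume fractions by contrast, with zero permitted. I will compare that against a fully shared fit and keep the separation only if it is clearly better. This comes before any bending of the shared peptide layer to suit one curve.

Fifth, I will total the surfactant excess over the layers as Γ = Σφd/(N_A V), using surfactant fraction φ, thickness d, Avogadro's number N_A and molecular volume V. I will check it against the air-contrast-matched measurement at Q = 0.01–0.03 Å⁻¹. Exceeding a full monolayer, about 4.2 μmol/m², supports extended structures for that composition alone.

Finally, I will write up any zero as "no extended structures resolved". The bilayer could be hidden, films vary, and I might have misassigned peptide. Repeat films and ellipsometry on all three compositions should help me tell.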